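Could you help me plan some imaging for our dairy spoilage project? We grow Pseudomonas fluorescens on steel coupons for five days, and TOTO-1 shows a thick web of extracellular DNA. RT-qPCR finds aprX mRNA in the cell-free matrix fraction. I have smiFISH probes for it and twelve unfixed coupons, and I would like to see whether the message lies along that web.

Most people would first hybridise an untouched coupon to preserve the web. That risks a false negative, because RNA bound to extracellular DNA can be inaccessible to probes. Loosen the DNA first.

Give parallel unfixed coupons 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, in 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2. Rinse with nuclease-free water, then equilibrate in fresh 40% formamide in 1× SSC for 15 minutes at 22°C. Hybridise overnight at 37°C, wash and counterstain.

Adopt the lowest dose that gives clear aprX signal on unbroken strands, since too much enzyme removes the web along with its RNA. The untreated coupon is your structural reference. Digest scrambled-probe, FLAP-only and aprX knockout controls identically, or their blankness will tell you nothing.

In P. aeruginosa the useful range is about 0.05–0.1 mg/mL, but it may not transfer to your species. Check by seeing whether specific signal rises across the series while the strands remain visible.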